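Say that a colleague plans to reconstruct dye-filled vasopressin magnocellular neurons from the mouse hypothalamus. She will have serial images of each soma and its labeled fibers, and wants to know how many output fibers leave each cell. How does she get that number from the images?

Dye reveals processes without identifying them, so naming one "the axon" fixes the answer beforehand. Comparable rat neurons can have several axon-like origins, which is reason to check in mice.

Identity must therefore come from each whole course. Let M count separately arising, pituitary-directed axons. Let A count other independent processes that travel far without tapering, branch extensively as thin beaded strings, or contain vesicular glutamate transporter 2. Collaterals share their parent's origin, so N = M + A. Adding B ambiguous short beaded processes gives N + B.

She should count only unbroken traces, report N as "axon-like origins" beside N + B, and list collaterals separately.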